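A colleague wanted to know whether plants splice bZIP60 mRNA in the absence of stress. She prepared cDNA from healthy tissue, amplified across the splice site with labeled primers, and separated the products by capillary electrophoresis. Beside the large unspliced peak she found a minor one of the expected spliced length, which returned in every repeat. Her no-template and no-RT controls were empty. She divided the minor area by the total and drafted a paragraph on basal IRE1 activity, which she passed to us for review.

Counting the whole minor peak is customary, but it credits IRE1 with product that PCR can make from unspliced template. The double hairpin at the splice site is the likely cause. This artifact has the right length, repeats reliably, and never shows up in controls that lack template. It matters little after strong induction, but could explain her entire signal.

She should rerun the samples alongside replicates of genomic DNA, which contains no spliced molecules, using similar unspliced template input and identical reaction and run conditions. A dilution series must also establish whether both peaks respond linearly.

If they do, she can calculate f = S / (S + U) from the spliced and unspliced molar signals, obtain the same fraction b for genomic DNA, and report 100 × (f − b) / (1 − b) percent. If the unspliced signal saturates, she should instead report copies per microgram from a spliced RNA standard curve, minus the genomic background.

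Her claim requires a signal above a threshold such as the background mean plus three standard deviations. Falling short would leave lower activity possible but undemonstrated.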